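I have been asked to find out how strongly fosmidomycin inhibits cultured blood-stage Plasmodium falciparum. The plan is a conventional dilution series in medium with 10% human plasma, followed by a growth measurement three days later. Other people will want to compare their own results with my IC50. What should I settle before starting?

The plasma is what catches my eye. Ten percent sounds small, yet it gives NF54 enough salvageable lipid to blunt this drug, and the IC50 drops to roughly a third after delipidation. The parasite's prenol kinase does the salvaging, with geranylgeraniol as the suspected substrate. My strain and donor may give a different shift, so I should measure it.

I need whole and delipidated plasma from one person. I'll extract 20 mL with solvent, dialyze overnight against 5 L of 0.9% saline, and supplement the resulting medium with 30 µM each of palmitate and oleate plus 6 µM cholesterol. Both media go through three parallel 72-hour assays, sharing red cells and readout, each with its own no-drug wells.

I mustn't label the delipidated result salvage-free, as the kinase still protects there, just as it does in lipid-rich albumin.

If the IC50 falls reproducibly and baseline growth matches, I'll give people both numbers. If they agree within error, I'll keep our normal medium for that lot. Either way, I'll fix and state the lipid source, lot and concentration.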